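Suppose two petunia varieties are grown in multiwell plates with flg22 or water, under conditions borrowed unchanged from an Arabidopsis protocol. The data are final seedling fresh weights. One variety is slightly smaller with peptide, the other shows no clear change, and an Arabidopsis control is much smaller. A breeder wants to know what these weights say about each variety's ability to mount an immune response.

Begin with how a weight arises. In a simple model, a mock seedling of initial weight W grows at relative rate r for time t, reaching W × exp(rt). If flg22 reduces that rate by d, a treated seedling reaches W × exp((r − d)t). Their ratio is exp(−dt), which motivates the estimate:

Percent inhibition = 100 × (1 − mean treated weight / mean mock weight).

Initial size and baseline growth cancel, but d remains, and d can depend on both variety and medium. A value near zero could therefore mean either that the plant does not respond or that its response costs little growth in this liquid.

The second possibility matters because Arabidopsis medium normally contains 1% sucrose, which can obscure inhibition in poppy. Sugar might offset the cost of defence, though that explanation is untested and the evidence for masking is sparse. Arabidopsis has its own d, which stays large in sucrose. It establishes peptide activity but cannot determine d for petunia.

Separating the possibilities requires varying sugar within each variety, which gives the procedure.

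1. Germinate on solid Murashige and Skoog (MS) medium, allowing two to five days or longer if petunia needs it.
2. Move seedlings into 24-well plates with 500 µL per well of MS plus vitamins, at pH 5.7. Combine 0% or 1% sucrose with water or 5 µM flg22 in all four ways.
3. Grow for five to seven days at 23–25 °C under 16-hour days. Fix MS strength and replace no medium, since either could also change d.
4. Weigh eight or more seedlings per combination, repeat independently, and apply the formula within each variety, medium, and experiment.
5. Compare varieties where mocks are healthy and inhibition is repeatable. A gap that closes without sucrose is medium-dependent.
6. If d stays near zero, test perception through the reactive oxygen burst, using luminol on leaf discs.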